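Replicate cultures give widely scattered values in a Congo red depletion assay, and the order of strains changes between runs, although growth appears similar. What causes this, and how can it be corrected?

The likeliest cause is uneven sampling. Matrix sits in clumps, pellicles and wall rings, so aliquots capture different amounts even when growth is similar. In order of likelihood, I would address these:

1. Aggregates are being sampled unevenly. Grow, stain and spin each culture in one tube, and normalise to total protein, since clumps make OD600 unreliable.
2. Pellet material is reaching the reading. Spin at about 15,000 × g for 10 minutes and take only the upper supernatant. Raised absorbance at 700 nm reveals carryover.
3. Matrix production varies between cultures. Start from fresh streaks, match preculture age and inoculum, fix the volume, temperature and harvest time, and randomise tube positions.
4. The dye is precipitating or running out. Use one aqueous stock, include cell-free blanks with all additives, and adjust biomass to remove roughly 20 to 70% of the dye. If you select with gentamicin, which can precipitate Congo red, keep it to the precultures and check plasmid retention at harvest.

To distinguish these, assay several aliquots of one culture alongside whole replicate cultures and blanks. Scatter mainly among aliquots indicates sampling, scatter that disappears after a second spin indicates carryover, and scatter only between cultures is biological. Blanks that vary or leave a red pellet implicate the dye.

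Then run every strain in triplicate on three days, relative to a common reference strain. If rankings still shuffle while the controls separate cleanly, the strains are probably too similar for this assay to rank.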